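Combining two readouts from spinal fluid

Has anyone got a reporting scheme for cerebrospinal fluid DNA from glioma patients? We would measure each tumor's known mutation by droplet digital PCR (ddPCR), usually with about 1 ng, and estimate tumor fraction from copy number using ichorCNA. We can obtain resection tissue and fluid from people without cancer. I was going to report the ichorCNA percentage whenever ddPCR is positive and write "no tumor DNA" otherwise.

Best answer: Check both halves of that rule first. In plasma from RAS/BRAF-mutant colorectal cancer with liver metastases, some ddPCR negatives exceed 5% by ichorCNA, most likely through missed tumor DNA. Also, low-burden scores flatten near 5% in some plasma datasets, though many others show no such floor. Should spinal fluid share these behaviors, you could dismiss real signal while reporting background as a percentage.

Put your effort into measuring the bottom of your scale. Sequence a few noncancer fluids kept out of your reference panel, plus patient fluids known to contain little tumor DNA. Controls alone may set the floor too low. Plot ichorCNA against positive ddPCR allele fractions, giving those below 5% their own graph. If scores level out, call that band unquantifiable. If they keep dropping, don't adopt a 5% cutoff. Never write "no tumor DNA" because a score is zero.

For negatives comfortably above your floor, work out the chance of loading no mutant copies: exp(−300 × nanograms assayed × expected allele fraction). With 1 ng, it is about 22% at an allele fraction of 0.5%, but negligible at 5%. Repeat with more DNA when the chance is appreciable.

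Then look in the fluid for the resected tumor's gains and losses, or another of its mutations. A match argues that ddPCR missed tumor DNA. Otherwise, write "unresolved." Another algorithm agreeing on the same reads doesn't count as confirmation.

The poster replies, "Our samples are precious. Can I count on this working in spinal fluid?"

No, the approach comes from plasma, and your small yields may leave some cases undecided. However, the floor will be measured in your own material, and a tissue match is evidence in any fluid. Run the controls and low-burden samples first, and reserve leftover DNA for the high-scoring negatives.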